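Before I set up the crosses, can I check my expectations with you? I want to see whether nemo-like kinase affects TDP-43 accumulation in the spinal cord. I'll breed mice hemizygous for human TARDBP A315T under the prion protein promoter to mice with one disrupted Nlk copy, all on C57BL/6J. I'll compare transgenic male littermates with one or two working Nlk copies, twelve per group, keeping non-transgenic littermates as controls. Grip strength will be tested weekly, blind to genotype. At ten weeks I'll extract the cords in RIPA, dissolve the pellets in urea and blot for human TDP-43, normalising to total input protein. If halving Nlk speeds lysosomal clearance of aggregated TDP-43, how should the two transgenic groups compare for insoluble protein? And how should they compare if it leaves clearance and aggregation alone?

Let's draw the insoluble pool as a tank, filled by synthesis and aggregation and drained by clearance. Our urea fraction measures the level at ten weeks. Because we normalise to total input protein, a smaller pool will show up as a weaker band, without being cancelled by a shrinking pellet.

Could halving Nlk turn down the inflow by reducing transcription from the prion promoter? Nlk does regulate transcription factors, so it is conceivable. But losing just one copy would have to suppress this particular promoter appreciably, and nothing here points to such a link. Our littermates also carry the same transgene insertion on the same background. We can treat this as unlikely, and saving a little cord for human TARDBP qPCR would check it cheaply.

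Next, will we have comparable animals to sample? Males of the commonly used Prp-A315T line on C57BL/6J develop gut dysmotility and can die early, typically at roughly three to five months. To distort our blot, losses would have to be substantial and unequal before ten weeks, and our collection should precede most of them. We should still record weights and deaths, particularly because general illness can lower grip strength independently of cord pathology.

So if halving Nlk speeds lysosomal clearance of aggregates, we expect less urea-soluble human TDP-43 per unit of input protein in transgenic males with one working copy than in those with two. The RIPA-soluble pool may change much less, and grip strength may improve but need not. If clearance and aggregation are untouched, we expect about equal insoluble signals in the two groups. Non-transgenic cords should be essentially blank with a human-specific antibody in either case. The cross distinguishes those predictions, although attributing a reduction specifically to lysosomes would take a follow-up measurement of turnover.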